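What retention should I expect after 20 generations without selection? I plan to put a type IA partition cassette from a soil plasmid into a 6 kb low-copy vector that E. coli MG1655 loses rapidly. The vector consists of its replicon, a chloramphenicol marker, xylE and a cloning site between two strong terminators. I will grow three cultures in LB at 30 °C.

Best answer: Your insert is insulated against transcription, but it makes a protein that moves along the DNA itself. Such proteins ignore transcriptional stop signals and can silence genes well away from their binding site.

Your ParB could pass both terminators and reach the replication and resistance genes. Retention may therefore be little better than the empty vector's, perhaps a tenth of colonies, even if the cassette is functional.

To get an interpretable number, flank the operon and parS with one symmetric, high-affinity lac operator per side, leaving all vector genes outside. Add lacIq to the backbone, because the host's LacI is not enough to rely on, and omit IPTG. Bound repressor probably halts the spreading. Support for this design is narrow, but a working cassette should then clearly outlast the matched empty vector.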